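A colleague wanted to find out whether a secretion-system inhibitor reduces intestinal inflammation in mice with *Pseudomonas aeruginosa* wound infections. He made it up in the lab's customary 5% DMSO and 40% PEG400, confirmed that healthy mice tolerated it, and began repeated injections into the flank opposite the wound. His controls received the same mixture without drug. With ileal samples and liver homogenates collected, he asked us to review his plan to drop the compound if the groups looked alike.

Similar groups would not justify dropping it, because his controls may have been treated too. PEG400 at that strength inhibits *P. aeruginosa*, and the mixture can reduce organ counts and inflammation wherever the wound lies relative to the injection. Matching the solvent keeps him from crediting its benefit to the drug, but it cannot reveal a benefit that was masked. Tolerance in healthy mice says nothing about this.

He should reformulate with inactivity as the first requirement. A reasonable start is dry compound stirred into 10–20% w/v hydroxypropyl-β-cyclodextrin, checked for pH and tonicity, sterile-filtered and assayed. Next he should look for slowed growth of his strain in that vehicle, with nutrients held equal. Most importantly, he should compare it with equal-volume saline in infected mice, using his own route, schedule and readouts. If the shift is small relative to the expected benefit, he can repeat the experiment with both controls.

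Evidence for this interference in animals comes from a single model, so adding the old mixture to that pilot would show whether it affects his.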